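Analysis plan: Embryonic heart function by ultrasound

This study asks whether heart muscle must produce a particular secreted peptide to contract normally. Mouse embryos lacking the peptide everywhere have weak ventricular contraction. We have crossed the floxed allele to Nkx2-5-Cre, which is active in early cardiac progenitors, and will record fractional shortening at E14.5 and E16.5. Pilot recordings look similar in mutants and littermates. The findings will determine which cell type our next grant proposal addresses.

Interpretation will depend first on measured gene loss. Normal recordings alone cannot exclude heart muscle, because an early driver may spare cells whose secreted peptide supports the rest.

We will quantify the floxed exon in sorted cardiomyocytes at both stages. Given a deleted allele fraction p, we will report null cells as lying between max(0, 2p − 1) and p. Reporter fluorescence will not count as validation.

We will also use Myh6-Cre, since a later driver can uncover a defect that an earlier one misses. Each line will have Cre-only controls, and we will report fractional shortening and the proportion of affected embryos by stage. Evidence on such driver differences is mixed across laboratories, so we will check any disagreement against deletion efficiency and expression domain.

Without near-complete loss, a negative result will read: "No contraction defect was detected in this genotype at these stages; a requirement in cardiomyocytes is not excluded." We will use "dispensable" only after verifying timely, near-complete deletion, preferably with both lines agreeing, and only for the function and stages measured.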